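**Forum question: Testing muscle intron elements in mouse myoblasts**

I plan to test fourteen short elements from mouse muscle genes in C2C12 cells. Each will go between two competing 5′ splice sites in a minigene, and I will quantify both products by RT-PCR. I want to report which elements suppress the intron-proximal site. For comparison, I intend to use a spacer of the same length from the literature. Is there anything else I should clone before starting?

**Best answer:** Yes, clone more controls. In human 293T minigenes, supposedly neutral inserts disagree, and even a published one can suppress the proximal site. Against that baseline, real suppressors can look inactive and inert elements can look like enhancers. Whether myoblasts behave likewise is unsettled, so check as you go.

Choose six to nine unrelated, length-matched inserts, screened against exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases. Transfect them in triplicate alongside your spacer and candidates, and calculate distal / (distal + proximal).

Drop a control only if it both matches a motif and shifts splicing as predicted, and report the exclusion. Leave unexplained outliers on the plot. Compare each candidate with the remaining controls' average by t test at p < 0.01. Controls can pass that test too, so also weigh each effect against their spread. Then repeat against the most suppressive remaining control, accepting that weak suppressors may fail.

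A panel reveals disagreement, although it hasn't been shown to improve accuracy. I would order it now and base the calls on it.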